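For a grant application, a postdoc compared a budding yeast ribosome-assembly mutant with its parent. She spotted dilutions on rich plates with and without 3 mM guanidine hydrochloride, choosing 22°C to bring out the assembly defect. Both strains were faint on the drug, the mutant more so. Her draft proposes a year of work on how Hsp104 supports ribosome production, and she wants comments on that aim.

Hold this aim until an HSP104 deletion reproduces the mutant's growth defect at 22°C without guanidine. The proposal treats the drug as a specific inhibitor, but its reputation for harmlessness comes from use at 30°C. Around 22°C, the same 3 mM can suppress ordinary yeast, particularly in dilute spots. A mutant that already grows slowly could look worse through general toxicity alone.

The faint parent also makes the present comparison unfit for scoring. Repeat it at 22°C across 0, 0.5, 1, 2 and 3 mM, keeping the original cell densities. Include the parent on that batch at 30°C to check the medium. Read at equal times and again later, then work at the highest dose where the parent reliably makes distinct colonies.

For each strain, calculate R = growth with drug / growth without. A mutant R below the parental R supports extra guanidine sensitivity, though it does not identify the target. The cold toxicity has only been described qualitatively in a few strains, and a suggested link to sterol synthesis is unproven.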